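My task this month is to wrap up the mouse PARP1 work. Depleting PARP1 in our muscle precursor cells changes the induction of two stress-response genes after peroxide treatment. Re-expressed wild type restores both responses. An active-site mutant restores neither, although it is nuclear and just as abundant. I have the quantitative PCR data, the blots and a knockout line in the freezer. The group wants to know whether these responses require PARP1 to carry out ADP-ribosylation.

It is tempting to answer yes, but all I know is that one altered protein failed. PARP1 also binds chromatin and other proteins, and the substitution might change those interactions without affecting abundance or nuclear entry. A neighboring substitution might do the same. What I need most is a version that is inactive for a different reason.

First, I will block activation from outside the catalytic domain. DNA breaks activate PARP1, so I will use the structure to choose a single DNA-contacting residue, avoiding the zinc ligands and the surfaces that hold domains together. DNA binding could itself matter for these genes, so a failure here would also be ambiguous.

Second, I will make a fragment that omits the catalytic domain and leaves the other domains whole. Cutting into an interaction domain would only give me another uninformative failure.

Third, I will deplete endogenous PARP1 through its untranslated region and express wild type, both mutants and the fragment at matched levels, with empty vector alongside.

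Fourth, I will measure each variant's ADP-ribosylation after peroxide, both in the knockout line and in the depleted cells. The empty-vector samples will show the background from related enzymes.

Fifth, I will tabulate activity against rescue separately for each gene. I am looking for any variant that is inactive yet restores induction. One such variant would outweigh several failures, because a protein can fail for many reasons, whereas rescue shows that it retains what the response needs.

If the DNA-contact mutant rescues, I must consider weak activity that my blot missed. Rescue by the fragment in knockout cells would be more convincing. I will not attribute the original mutant's failure to partner binding without co-immunoprecipitation. If every inactive variant fails, I will call a catalytic requirement plausible but unproven. At this week's meeting, I will say that we do not know yet.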